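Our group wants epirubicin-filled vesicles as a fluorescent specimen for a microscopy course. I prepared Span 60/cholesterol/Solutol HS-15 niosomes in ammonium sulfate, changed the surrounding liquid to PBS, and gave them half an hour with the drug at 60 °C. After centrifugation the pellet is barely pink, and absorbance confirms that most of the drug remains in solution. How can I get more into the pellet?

Take the incubation out of the bath and replace the PBS with 0.1 M Tris, pH 9.0, just beforehand. With the closely related doxorubicin, these niosomes fill better at room temperature, seemingly because heating costs them their gradient. Alkaline Tris also brings about a twofold gain over PBS, probably by leaving more drug uncharged. That guidance has a narrow basis and needs retesting for epirubicin, so divide your batch between both buffers at both temperatures.

For each condition, mix 450 µL of sized vesicles with 50 µL of 1 mg/mL drug in saline and wrap in foil. At 15, 30 and 60 minutes, spin a portion at 4 °C, retaining some unspun. Dilute both equally into 1:1 isopropanol and Tris and read against epirubicin standards at 482 nm. The entrapped fraction is one minus the ratio of supernatant to total concentration.

A redder pellet could also contain precipitate or drug taken up without a gradient. Check these with a tube lacking vesicles and with vesicles made entirely in Tris, and confirm that total drug survives the incubation.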